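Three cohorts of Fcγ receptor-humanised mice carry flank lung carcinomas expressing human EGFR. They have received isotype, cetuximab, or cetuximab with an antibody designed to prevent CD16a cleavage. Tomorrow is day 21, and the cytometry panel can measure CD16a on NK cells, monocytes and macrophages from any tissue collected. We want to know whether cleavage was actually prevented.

At steady state, surface CD16a is roughly synthesis / (shedding rate constant + internalisation rate constant). Blocking shedding guarantees a rise only if the other terms hold still. In tumours they probably shift, so NK cells and macrophages can stain lower despite effective treatment.

Measure blood NK cells instead, where cetuximab causes a preventable loss. Calculate 100 × CD16a⁺ NK cells / all NK cells per mouse. Require cetuximab below isotype, then combination above cetuximab. Evidence for this pattern is narrow, so verify that initial loss in your own animals.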